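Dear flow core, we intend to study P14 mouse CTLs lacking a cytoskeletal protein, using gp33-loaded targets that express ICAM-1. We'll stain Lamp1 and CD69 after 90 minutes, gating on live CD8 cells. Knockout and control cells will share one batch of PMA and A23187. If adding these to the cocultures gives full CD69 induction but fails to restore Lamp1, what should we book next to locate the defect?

Dear colleagues,

Most people would suspect stale drugs, but full CD69 induction and a shared batch would make that a poor explanation.

We would look instead at how much your endpoint asks of a cell. When a signal takes two abilities, its absence can't tell you which is missing. Phage workers meet this when a phage multiplies in a bacterium yet makes no plaques, because plaques also require spread through agar. A real host gets crossed off.

Your cells must both release granules and hold a target, so you might similarly write off functioning exocytosis. The drugs substitute for TCR signalling, whereas robust degranulation can still require integrin-mediated contact. Not every laboratory finds this, so test your controls with 10 µg/mL LFA-1 blocker against isotype, and include drugs-only wells.

Then book a conjugation assay. Label T cells and targets differently, mix 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events. Also compare beads carrying peptide-MHC with beads carrying both peptide-MHC and ICAM-1. Losing the ICAM-1 boost would implicate the LFA-1 pathway, and we would then examine binding and pulling before granule transport or fusion.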